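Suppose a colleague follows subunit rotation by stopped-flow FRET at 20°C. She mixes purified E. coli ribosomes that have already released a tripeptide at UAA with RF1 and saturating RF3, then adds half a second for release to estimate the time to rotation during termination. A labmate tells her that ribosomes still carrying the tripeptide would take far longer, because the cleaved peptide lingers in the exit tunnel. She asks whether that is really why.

A lingering peptide is only a possibility, as the cause is unknown. The delay itself is real. Under her conditions, rotation follows the first RF1 binding by about 30 s, which neither the release reaction nor RF3 supply explains. Ribosomes that have already terminated skip this wait, so her sum will be far too small.

She should load complexes that still carry peptidyl-tRNA, mix in saturating RF1 and RF3 with GTP so that binding is prompt, and follow FRET for several minutes at 20°C. That trace gives the rotation time to report.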